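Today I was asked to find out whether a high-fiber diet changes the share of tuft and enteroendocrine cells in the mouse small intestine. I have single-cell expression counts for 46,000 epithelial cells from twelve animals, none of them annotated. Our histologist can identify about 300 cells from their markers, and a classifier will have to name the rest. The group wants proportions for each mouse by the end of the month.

These counts come from droplets that each ideally capture one cell, though some catch two and yield blended profiles. Such doublets can confuse a classifier, so my instinct is to request labels near the 75th percentile of uncertainty and avoid the extreme.

That would be a poor trade. With cleaned data, that band generally trains a weaker model than random labels do. Perhaps rare types sit in the skipped tail, though that explanation is untested. Either way, a few misassigned enterocytes could swamp my small proportions.

I will therefore remove doublets first. I will get about 20 starting labels by taking the best remaining marker match for each expected type in turn, then fit a random forest on 20 principal components. Each round, the histologist gets the ten cells with the greatest entropy, H = −Σ p log₂ p over predicted class probabilities, and rejects suspicious ones individually before I retrain.

Before calculating proportions, I need to confirm that both rare types appear among the labels, because an unlabeled type can be confidently mistaken for its neighbor.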